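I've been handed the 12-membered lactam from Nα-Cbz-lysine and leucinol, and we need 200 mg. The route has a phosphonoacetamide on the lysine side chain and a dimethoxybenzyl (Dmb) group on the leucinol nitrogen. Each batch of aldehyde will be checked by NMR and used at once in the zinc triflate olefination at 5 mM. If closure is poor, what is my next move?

A failed oxidation would be the obvious suspect, but the NMR check would catch that beforehand. What bothers me is that the group meant to fold this molecule is right against one of its reacting ends. A well-folded chain still can't close if the way in is blocked.

Here Dmb hangs from the nitrogen on the aldehyde's α-carbon, where it can shut down cyclization, probably through crowding. The direct evidence is narrow, but leftover aldehyde would point that way. I could use up all my material screening bases on a badly designed substrate.

So I'd rebuild with Dmb on the lysine ε-nitrogen, where closure usually gives about 80–90%. That means reductive amination first, using Nα-Cbz-lysine, 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol, overnight at 40 °C. I'd collect the solid, acylate it with diethylphosphonoacetyl imidazolide (2 equivalents), and couple unsubstituted leucinol, leaving the amide beside the future aldehyde as NH.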